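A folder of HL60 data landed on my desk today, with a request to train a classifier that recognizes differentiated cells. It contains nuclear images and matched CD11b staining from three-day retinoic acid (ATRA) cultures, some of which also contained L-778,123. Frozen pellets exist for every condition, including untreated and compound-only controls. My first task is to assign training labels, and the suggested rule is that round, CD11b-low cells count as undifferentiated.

That rule could build a biological error into my model. Under sustained L-778,123, HL60 cells can be round and CD11b-low while expressing the granulocytic program. A held-out test set would not expose the mistake, because its labels would be wrong in the same way.

The pellets must therefore come before any training. I will request qPCR for ITGAM, ITGB2 and JAML, normalize to a verified stable reference, and calculate 2^(−ΔΔCt) relative to untreated cells. A condition earns the label "differentiating" if its profile mirrors the ATRA control and stands well clear of untreated and compound-only samples. "Blocked" requires failed induction in viable cultures. These labels describe whole cultures, so I cannot treat them as single-cell truth.

I will also request fresh cultures washed at 24 hours, with ATRA restored to both arms if the vehicle arm requires it. Emerging surface markers and respiratory burst would support my labels even with persistently round nuclei. Shape gets its own column, and I will not extend these labels to other inhibitors without checking their RNA.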